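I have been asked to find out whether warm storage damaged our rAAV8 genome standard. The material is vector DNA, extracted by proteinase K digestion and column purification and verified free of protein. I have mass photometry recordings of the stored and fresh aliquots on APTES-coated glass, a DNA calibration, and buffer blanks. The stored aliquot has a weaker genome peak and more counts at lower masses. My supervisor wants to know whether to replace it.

A hasty verdict of surface background would dismiss real damage here. That worry belongs to intact capsids on bare glass, where repeated binding and unbinding accompanies broad counts below 2 MDa that no buffer blank reproduces. My tubes contain extracted DNA, so there are no capsids to generate those counts. I will do the ordinary analysis: apply the DNA calibration, use the blanks to set the noise floor, and compare the proportion of shorter molecules at matched concentrations. If replicates confirm the increase, I will report degradation and recommend replacement.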